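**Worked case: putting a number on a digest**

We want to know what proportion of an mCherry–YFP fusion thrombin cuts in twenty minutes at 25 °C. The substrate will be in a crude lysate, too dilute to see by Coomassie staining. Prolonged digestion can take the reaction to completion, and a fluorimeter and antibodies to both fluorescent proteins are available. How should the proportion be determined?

Cleavage changes the very object being detected. When an assay responds differently to a substance before and after conversion, adding the two signals gives a false total, and the better-detected form is over-represented. Here a strong precursor band beside a weak product band could make thrombin seem nearly inactive.

Free mCherry can be severely under-detected on blots, with cleavage estimates five to nine times smaller than those from the YFP fragment. This rests on little evidence, and incomplete transfer remains a conjecture, so determine the response locally.

Load equal amounts of mock-treated, twenty-minute and fully digested lysate on one gel, and blot with anti-mCherry. Calculate k as the fully digested product signal divided by the mock precursor signal. By mass balance, the cleaved fraction is P/(P + kU), using the product and uncleaved signals in the twenty-minute lane. If k were 0.1, an apparent 10% would become 53%.

Before reporting the figure, compare it with an anti-GFP blot and with FRET loss scaled between the mock and complete digests.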